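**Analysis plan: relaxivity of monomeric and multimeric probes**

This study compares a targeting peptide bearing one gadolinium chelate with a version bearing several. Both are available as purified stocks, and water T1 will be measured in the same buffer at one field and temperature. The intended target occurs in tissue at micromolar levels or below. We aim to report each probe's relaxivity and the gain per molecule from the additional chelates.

**Rationale.** The primary analysis will establish whether r1 is constant over two decades of concentration. Peptide conjugates can self-associate and tumble more slowly, which may roughly double r1 between tens of micromolar and a few millimolar. A regression over a short range can look linear despite this, with the strongest samples lifting the slope. An inflated monomer value could erase about half of the multimer's real advantage.

**Samples.** Stocks will be assayed for Gd and diluted to 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Blanks and the two lowest levels will be prepared in triplicate, because 1% rate errors become about 5% in r1 at the bottom of the series.

**Calculation.** Each sample will yield r1 = [1/T1(sample) − 1/T1(buffer)]/c, using seconds and mM Gd. Values will be displayed against log c with error bars. Any trend proportional to 1/c will prompt a fresh blank measurement.

**Decision rule.** A probe with constant values will receive one relaxivity from the ordinary linear fit. A probe with rising values will be reported as a curve, and every quoted figure will carry its concentration. The dilute plateau will represent the unassociated probe. If no plateau is reached, the lowest reliable value will be labeled a probable upper bound.

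**Comparison.** We will multiply r1 by the Gd count per molecule and compare the probes as close to expected tissue concentrations as the data permit. If the monomer equals or exceeds the multimer per Gd, we will suspect association and, where possible, measure a concentrated sample across fields. A hump near 40 MHz would support slowly tumbling assemblies.

**Limitations.** Evidence for association is indirect and covers few compounds, so both probes will be tested without presuming the outcome. These buffer measurements will not establish bound relaxivity or tissue contrast.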